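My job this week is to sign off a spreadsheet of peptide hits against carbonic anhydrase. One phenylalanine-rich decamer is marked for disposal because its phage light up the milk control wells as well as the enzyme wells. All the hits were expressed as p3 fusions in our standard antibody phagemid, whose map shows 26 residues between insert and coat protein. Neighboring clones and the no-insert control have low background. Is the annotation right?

These readings come from peptide and linker presented together, and that pair may stick to milk-blocked wells even when the peptide is selective. The quiet controls never tested this pair. I'll hold the clone and remake it with a three-alanine spacer, dropping the tags and amber stop. Both forms, plus their no-insert counterparts, go onto enzyme and milk-only wells in virion-matched dilutions. If shortening clears the background and spares enzyme binding, I'll retain the hit in that format. Precedent is slim, so it may stay sticky, in which case I'll look at plastic and milk components.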